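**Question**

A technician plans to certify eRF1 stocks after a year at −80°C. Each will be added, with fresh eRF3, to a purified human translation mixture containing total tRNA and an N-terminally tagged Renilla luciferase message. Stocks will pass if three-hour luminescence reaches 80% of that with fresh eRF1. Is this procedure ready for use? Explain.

**Model answer**

The procedure infers that one step worked from the amount of final product. That fails whenever a fallback also makes product. Bacteria engineered to insert phosphoserine at a stop codon, for example, can give excellent yields by inserting ordinary amino acids instead.

Here the likely fallback is a mismatched tRNA reading the stop, producing extended but active enzyme. Dead stocks could be certified.

The procedure isn't ready, since even omitting both release factors can leave luminescence nearly intact after hours. Because this varies among laboratories, the technician should first test a reaction lacking eRF1. It should be blotted for the tag beside fresh and stored stocks, after RNase A digestion to remove attached tRNA. If omission yields longer products, pass only stocks whose band pattern matches that of fresh eRF1.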